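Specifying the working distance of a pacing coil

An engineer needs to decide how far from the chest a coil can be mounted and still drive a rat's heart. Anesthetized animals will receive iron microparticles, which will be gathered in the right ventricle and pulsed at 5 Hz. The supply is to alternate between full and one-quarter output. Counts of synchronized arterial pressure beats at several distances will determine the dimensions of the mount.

Beat counts depend on what the field does between pulses as well as on its peak. In rats at 5 Hz, a holding current around a quarter of the pulse size removes some nine-tenths of captured beats or more, while leaving enough particles to pace. A distance curve measured that way could lie near zero even where the coil is close enough, prompting a needlessly tight mount or a larger magnet.

After steady collection, drive the coil with square pulses lasting 40 ms, separated by 160 ms at zero current. Confirm the zero, and use a low-coercivity core. Some particles will wash out, and capture will usually last only 4–20 seconds. Each distance therefore needs a freshly loaded animal, or fading will be mistaken for a distance effect.

Any other waveform can be checked by following it with these pulses on the same load. Improved capture rejects it. Failure of both calls for checking load, position and field, and other outcomes require comparison in separate, freshly loaded animals.

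The mount should be sized from counts obtained with the field fully off between brief pulses.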